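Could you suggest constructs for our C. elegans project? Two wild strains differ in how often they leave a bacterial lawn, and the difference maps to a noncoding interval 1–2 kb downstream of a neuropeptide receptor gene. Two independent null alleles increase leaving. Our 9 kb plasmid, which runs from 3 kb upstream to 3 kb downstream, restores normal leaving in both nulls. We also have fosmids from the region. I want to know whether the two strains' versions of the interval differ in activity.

Swap the mapped interval in your 9 kb plasmid, so that you have two constructs differing only there. Insert each as a single copy at the same site in the null background, because variation in array copy number could swamp a modest allelic difference. Confirm that the original version still rescues at single copy. Then score three independent lines per construct in at least three assays each, alongside wild type and a null carrying only the marker. A consistent difference in the direction of the parental strains supports the interval as causal.

A variant outside a gene can signal that other essential elements lie much farther away. When a short construct is untested in that situation, or rescues only some phenotypes, it makes sense to begin with overlapping fosmids reaching tens of kilobases on both sides. Your plasmid, however, already restores the very behavior you mapped, and it contains the entire interval. It carries enough DNA for this comparison, so the fosmids can stay in the freezer.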